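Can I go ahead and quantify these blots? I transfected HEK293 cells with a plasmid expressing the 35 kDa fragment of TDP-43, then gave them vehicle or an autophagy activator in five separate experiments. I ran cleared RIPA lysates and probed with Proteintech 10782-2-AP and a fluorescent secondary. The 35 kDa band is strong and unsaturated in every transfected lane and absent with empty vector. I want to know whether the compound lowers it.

Most people would box the bands and normalise to a loading control, and that is right for your blots.

This antibody can cause trouble with the scarce endogenous fragment, which it may miss while detecting full-length TDP-43. For that job, I'd start with Abcam ab57105 and compare both on untreated lysate, since the evidence is slim and labs get mixed results. Your plasmid makes the fragment abundant, though, and you can see it clearly under both treatments. Keep your antibody.

Use the raw images, make sure the 43 kDa band stays outside your boxes, and subtract local background. Divide each fragment value by its loading control, then divide treated by vehicle within each experiment. Summarise the five ratios with a confidence interval, preferably calculated on the log scale. A lysate dilution series will confirm linearity, and you should check that transfection was comparable between conditions.

Call any decrease a reduction in soluble, plasmid-expressed fragment. Attributing it to autophagy takes more work, because lower expression or movement into the pellet would look the same.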